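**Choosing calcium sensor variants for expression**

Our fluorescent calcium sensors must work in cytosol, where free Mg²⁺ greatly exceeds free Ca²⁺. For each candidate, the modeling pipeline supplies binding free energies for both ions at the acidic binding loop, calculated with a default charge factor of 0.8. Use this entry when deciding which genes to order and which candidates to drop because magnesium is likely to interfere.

1. **Reject nothing on the default scores.** A common factor of 0.8 can understate calcium binding by around 3 kJ/mol at one carboxylate. That distorts the predicted selectivity about threefold and could eliminate useful sensors.
2. **Calibrate the ions individually on acetate.** This is the essential step, because acetate has measured affinities. Start calcium at 0.85 and magnesium at 0.80, scale the partner equally, and neutralize the box.
3. **Adjust until standard binding free energies match experiment.** Accept −6.8 to −2.5 kJ/mol for calcium and −7.3 to −3.4 for magnesium. Recalibrate after changing water or ion models, since the factors may not transfer.
4. **Recompute the candidates.** A fixed correction is unsafe because the error may not add across a loop's carboxylates.
5. **List acetate's selectivity beside every score.** Only a clear departure from it shows that the loop contributes a preference.
6. **Order from the revised ranking, keeping near ties.** Gaps of 1–2 kJ/mol are unresolved, and 0.85 is unproven for proteins, so titrate the purified sensors with both ions.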